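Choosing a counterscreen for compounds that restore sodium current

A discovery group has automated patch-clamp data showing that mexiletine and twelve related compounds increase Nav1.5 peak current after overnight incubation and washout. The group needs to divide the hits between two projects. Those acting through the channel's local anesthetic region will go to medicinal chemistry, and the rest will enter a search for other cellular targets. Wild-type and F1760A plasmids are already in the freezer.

The sorting is only as good as the mutant used to define it. F1760A greatly weakens acute block, yet it still gains current during prolonged mexiletine exposure. A counterscreen built on it could send even the reference compound into a needless target search. Y1767A removes mexiletine's chronic effect and should be the primary construct.

1. Build Y1767A, keeping F1760A as a secondary comparison because larger molecules may touch both residues. For the new compounds, inspect side-chain orientations in several structures, check local model quality, and consider fenestrations and uncharged drug forms.
2. Estimate the required cell numbers from pilot variance, allowing for gains of only a few tens of percent.
3. Divide every transfection, including wild type, between compound and vehicle for 24 hours. Include 100 µM mexiletine as the reference. In serum, free concentration equals total concentration multiplied by the unbound fraction.
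4. Wash out the compounds. Record with roughly 15 mM external sodium for voltage control, from a holding potential near −140 mV, and verify full availability of each mutant.
5. Calculate R = treated peak current density / vehicle peak current density for each construct. Test the construct-by-treatment interaction, nesting cells within transfections. Interpret only runs in which wild type responds.
6. Provisionally assign a compound to medicinal chemistry if Y1767A brings R down to about one. If the response persists, examine F1760A and other plausible contacts before looking for another target.
7. Assess trafficking separately through membrane staining and sensitivity to brefeldin A. Cycloheximide probes the need for new protein synthesis, and cotreatment with mexiletine tests additivity.

The evidence behind this choice of residue is limited and includes no direct binding measurements. Altered folding or gating could also silence the response. Check mutant gating and test several concentrations of each lead before committing to either project.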